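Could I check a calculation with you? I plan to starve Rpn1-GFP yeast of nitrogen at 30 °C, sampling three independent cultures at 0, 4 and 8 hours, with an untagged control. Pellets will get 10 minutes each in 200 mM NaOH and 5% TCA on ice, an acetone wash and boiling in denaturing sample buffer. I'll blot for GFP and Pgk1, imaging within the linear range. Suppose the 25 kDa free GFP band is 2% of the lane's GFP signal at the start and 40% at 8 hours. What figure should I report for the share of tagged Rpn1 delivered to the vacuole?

Each cleaved fusion gives us one free GFP, so the antibody counts molecules and we need no correction for mass. Next we can compare the rates that might upset that count.

Could free GFP disappear as fast as it forms? Its compact barrel survives for many hours in the yeast vacuole, whereas the attached Rpn1 is digested much faster. Over eight hours we expect accumulation, with only modest undercounting.

Could cleavage happen during extraction? We have 200 mM alkali followed by roughly 300 mM TCA, enough to acidify the pellet, and both are cold and hostile to proteases. The 2% starting value also suggests little handling damage.

Could the roughly 135 kDa fusion transfer less well than free GFP? If we recovered it only 80% as efficiently, the true share would be about 35%. It would take a twofold bias to bring us down to 25%, and nothing here suggests that, although staining the gel after transfer is an easy check.

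We should report about 40% of tagged Rpn1 delivered and processed by eight hours, up from 2%, a rise of 38 percentage points. We should define this as free GFP divided by total lane GFP, an estimate for the pool present at sampling. Pgk1 cancels out of that ratio.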